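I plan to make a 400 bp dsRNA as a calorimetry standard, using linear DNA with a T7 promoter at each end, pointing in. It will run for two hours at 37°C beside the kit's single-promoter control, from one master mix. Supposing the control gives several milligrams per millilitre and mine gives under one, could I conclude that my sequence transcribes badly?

**Best answer:** Tired enzyme is the obvious suspect, but a productive control from the same mix would clear it.

Your templates also differ in whether the DNA is read from both ends at once. Enzymes travelling towards each other on one track probably get in each other's way, and finish fewer copies. Your polymerases face that traffic and the control's don't, so you could discard a perfectly good sequence.

In vitro, inward-facing T7 promoters give about three- to sevenfold less dsRNA than outward-facing ones that each have their own target copy. Before judging the sequence, rebuild with two promoters back to back, about 225 bp apart, between direct repeats of the target. Put three terminators beyond each copy, linearize in the backbone, and treat the product with DNase and RNase T1 before purifying. Terminators with trimming leave fewer apparent multimers than run-off transcription, which suits a standard. If layout was the limit, your yield should rise severalfold.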